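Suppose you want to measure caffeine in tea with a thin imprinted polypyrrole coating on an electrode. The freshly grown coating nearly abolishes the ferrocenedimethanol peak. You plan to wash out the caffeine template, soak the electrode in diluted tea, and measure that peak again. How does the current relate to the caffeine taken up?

Let the extracted film pass current I₀. Incubation removes B through imprinted sites and N through soaking and nonspecific adsorption, so, approximately,

S = (I₀ − I)/I₀ = (B + N)/I₀.

Blocking before extraction appears nowhere in this expression. A thin film can block a probe initially, yet give B near zero once extracted.

To gauge N, run non-imprinted films with caffeine and imprinted films without it. Record voltammograms of ferrocenedimethanol, hexaammineruthenium and ferricyanide on bare, coated, extracted and incubated electrodes. Keep the probe whose imprinted S most clearly exceeds both controls.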